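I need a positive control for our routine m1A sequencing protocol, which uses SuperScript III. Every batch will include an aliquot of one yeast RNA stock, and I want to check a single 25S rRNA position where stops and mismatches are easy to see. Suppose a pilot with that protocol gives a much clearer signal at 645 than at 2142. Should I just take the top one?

Yes. Such a ranking misleads when it is read as a ranking of methylation, since these two sites carry equal amounts of m1A and still respond very differently with SuperScript III. You are choosing the site that is easiest to see under the same protocol, so signal strength is exactly the quantity you need, and no independent measurement is called for. Score each position by the proportion of reads reaching it that either stop or mismatch. If 645 comes out ahead, adopt it as your control.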